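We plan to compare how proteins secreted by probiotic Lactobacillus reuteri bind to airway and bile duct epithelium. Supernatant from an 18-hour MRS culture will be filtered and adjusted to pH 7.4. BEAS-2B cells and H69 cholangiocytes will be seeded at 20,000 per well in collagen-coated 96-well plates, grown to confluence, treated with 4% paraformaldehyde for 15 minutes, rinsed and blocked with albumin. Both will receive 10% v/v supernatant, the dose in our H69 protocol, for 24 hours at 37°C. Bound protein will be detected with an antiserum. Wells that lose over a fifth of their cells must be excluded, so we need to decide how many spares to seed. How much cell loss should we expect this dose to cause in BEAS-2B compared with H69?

We might expect BEAS-2B to suffer more, since a dose established for bile duct cells need not suit airway cells, and spent MRS contains lactate, acetate and possibly peroxide or reuterin. But look at the order of our steps. Both lines get 4% paraformaldehyde for 15 minutes before they see any supernatant. They are already dead and cross-linked, so differences in their tolerance while alive no longer apply.

Could the supernatant still lift a fixed monolayer? Acid won't, because we have adjusted it to pH 7.4, and filtration removes the lactobacilli that might otherwise grow during the incubation. Secreted proteases are conceivable over 24 hours at 37°C, but L. reuteri is not strongly proteolytic, the supernatant is diluted, and the cells and their collagen support have been fixed. That makes appreciable digestion unlikely.

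Could fixation be incomplete? We are treating a layer only micrometres thick, so penetration is no obstacle, and the cells will not survive that exposure. Some cross-links can reverse in warm buffer, but fixed monolayers ordinarily stay attached through a day at this temperature.

That leaves mechanical loss during rinsing. One line might grip the collagen less well than the other, but that would also happen in wells without supernatant, so it would not be an effect of the dose.

We should therefore expect essentially no dose-related cell loss in either BEAS-2B or H69, and very few wells approaching the one-fifth cutoff. We can be confident of that because fixation comes first. Let's keep the 10% dose and seed only our usual few spares for handling mishaps, the same number for both lines.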